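Whatever must first assemble and then perform can pass inspection at the first stage and fail at the second. Cullin proteins, for instance, organise complexes that tag other proteins for disposal. A slightly altered cullin can build a normal-looking complex that spares its target, probably partly through a weaker grip on it.

Similarly, changing two residues at a mouse protein's cleavage site can preserve its amount, position and pairing, yet leave the animals nearly as ill as if it were absent. Structural harm or the blocking of necessary cleavage may be responsible. The mechanisms differ, but both sets of checks overrate function.

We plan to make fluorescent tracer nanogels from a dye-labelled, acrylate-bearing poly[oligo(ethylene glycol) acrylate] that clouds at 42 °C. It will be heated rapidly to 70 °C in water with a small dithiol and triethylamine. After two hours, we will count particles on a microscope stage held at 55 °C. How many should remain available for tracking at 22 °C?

Bright spots, like a complete complex or a well-placed protein, establish that material has gathered. Persistence at 22 °C also takes covalent links, so the warm count may greatly exceed the usable one, which could be close to zero. A methacrylate relative treated this way forms small aggregates that redissolve when cooled, probably because the reagents are left in the surrounding water. Delivering all three components from THF works for that polymer, but needs confirming for this one.

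1. Combine polymer at about 0.5 mg/mL, dithiol at one thiol per acrylate, and catalytic triethylamine in THF.
2. Add at once, dropwise, to three volumes of well-stirred deionized water at 70 °C.
3. Keep hot for two hours, with the vessel vented in a fume hood.
4. Cool to 22 °C and reheat, looking for reversible swelling by light scattering.
5. Count tracers only in a cooled sample.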